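Living samples keep traces of their recent treatment, even under matched assay conditions. Acinetobacter from an unshaken starter culture lays down much more biofilm on glass than it does from a shaken one at equal density, probably because accumulated signals prepare it to attach.

Likewise, the broth in which probiotic E. coli are grown can determine whether serum later kills them. Rich broth can make a strain look safer than minimal medium does. The mechanism is unknown, but in both examples preparation shows up in the result.

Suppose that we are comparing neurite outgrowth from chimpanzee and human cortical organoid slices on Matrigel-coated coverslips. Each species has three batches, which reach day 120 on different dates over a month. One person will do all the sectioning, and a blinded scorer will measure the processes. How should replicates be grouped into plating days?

A single plating day invites unequal waits, whose effects would enter the assay with the tissue. Storage as slices is our equivalent of the starter culture. Mature brain organoid slices can lose their ability to attach after days afloat, so whichever species waited longer might appear to grow worse. This is only suspected for chimpanzee tissue. Equal waits aren't enough, since both species might then float off.

1. Give each batch its own plating day at day 120, keeping it intact until then.
2. Cut that day, and allow 1–3 hours of recovery.
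3. Include rings, as dead cores tend to fall out of viable rims.
4. Before permitting any delay, compare same-day and delayed attachment within one batch.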